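How much can tight replicates really promise? Crop scientists judge a field's water status from reflected infrared light. Two spectrometers with different optics can each give steady readings and still disagree, even after calibration against a white panel, possibly because of stray light. A change of instrument then passes for a drier season. Repeating a measurement cannot uncover an offset that belongs to the apparatus.

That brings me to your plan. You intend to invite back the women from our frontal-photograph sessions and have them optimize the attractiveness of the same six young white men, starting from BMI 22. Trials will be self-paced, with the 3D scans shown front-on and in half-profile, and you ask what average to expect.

Your display is your spectrometer, and you are changing its optics between visits. The consistency of the earlier settings offers no protection against that. The women and men correspond to an unchanged crop, and when the settings rise, you could wrongly report that tastes have grown heavier.

Expect roughly 22. Two-view 3D runs about 1.4 BMI units above frontal photographs, so the apparent liking for slimmer faces disappears. Keeping your raters won't preserve it, as they contribute little to such shifts. The figure comes from few faces, and we don't know whether viewpoint, rendering or landmark placement is responsible.

Please give each woman both formats at this visit, in randomized blocks, and average her paired differences. Report each format against 22 separately, without treating either as the true preference.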